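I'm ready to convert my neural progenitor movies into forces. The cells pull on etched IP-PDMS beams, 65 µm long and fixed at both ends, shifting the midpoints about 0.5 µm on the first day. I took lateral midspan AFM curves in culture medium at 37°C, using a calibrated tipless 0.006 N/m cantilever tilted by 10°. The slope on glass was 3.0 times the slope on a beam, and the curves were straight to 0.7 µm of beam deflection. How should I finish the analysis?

Slopes like yours arise because the cantilever and beam act as springs in series. Against glass, only the cantilever yields. Against a beam, the two share the travel, so the slope falls by an amount that reveals the beam's stiffness in those surroundings.

Trouble comes when that stiffness is measured in air and applied to a culture, because wetting alone can leave slender IP-PDMS beams about six times softer. Your curves were recorded in medium at 37°C, so they already describe the spring the cells pulled. Go ahead with the ordinary conversion.

1. Take the ratio of the glass slope to the beam slope, which is S = 3.0.
2. Calculate k = k_c/[(S − 1)cos²θ], where k_c is the cantilever stiffness and θ its tilt. This gives 0.006/(2.0 × 0.97), or about 0.0031 N/m, which is 3.1 nN/µm.
3. Select beams loaded by a single cell, and confirm that they spring back when it lets go.
4. Measure displacement δ from the resting position in the live movies, since fixing or drying can distort the beams.
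5. Confirm that each contact is near the middle, where a point load is a reasonable approximation. Contacts closer to an anchor need the higher stiffness at that position.
6. Apply F = kδ. Your typical 0.5 µm lies within the verified straight range and gives about 1.5 nN. For any event beyond 0.7 µm, extend the AFM curves before converting it.

Stiffness generally changes little over two days in medium, and a repeat curve at your final imaging time will confirm that for your chip.

If you compare with a bending formula or simulation that omits prestress, your measurement may be three to eight times higher. That alone is no reason to replace or adjust it. Report about 1.5 nN, together with the calibration conditions.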